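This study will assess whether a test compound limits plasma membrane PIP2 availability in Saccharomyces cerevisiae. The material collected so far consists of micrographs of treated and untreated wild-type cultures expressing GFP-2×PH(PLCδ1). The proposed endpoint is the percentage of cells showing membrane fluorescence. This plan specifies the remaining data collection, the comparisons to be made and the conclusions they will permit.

All existing images come from cells with normal PIP2, in which the reporter can stay bound despite an active competitor. Lack of displacement will therefore be treated as inconclusive, and the primary analysis will use partly depleted cells.

**Design.** Reporter strains will carry galactose-inducible myristoylated p110α, which consumes PIP2, or its kinase-dead counterpart. Raffinose cultures will receive 2% galactose for five hours, with compound or vehicle. CAAX-anchored p110α is excluded because its severe depletion would obscure further loss. For aminoglycosides, kanMX strains are excluded because of cross-resistance.

**Acceptance criterion.** Untreated cells with active enzyme must show intermediate labeling. Otherwise, induction will be adjusted before proceeding. A pilot in this strain will determine sample size, with a minimum of three experiments and over 100 cells per group in each.

**Primary contrast.** Using percentages of labeled cells, we will calculate for each experiment:

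D = (active untreated − active treated) − (kinase-dead untreated − kinase-dead treated).

Sequestration predicts a positive D. Membrane-associated spots will be reported separately, as signs of reorganization that need not be specific to PIP2.

**Growth.** Serial dilutions will be plated on glucose and galactose with a tolerated dose. Soluble p110α, harmless by itself, will be compared with kinase-dead enzyme, and PLC1 overexpression with empty vector. Both should increase sensitivity to the compound, but not to calcofluor white or Congo red, which control for wall stress. Comparisons will stay within a medium because galactose can itself increase toxicity.

**Signaling.** Reduced TORC2-dependent Ypk1 T662 phosphorylation following two hours of 2 µM myriocin will count as indirect support.

**Interpretation.** Concordant findings will be reported as reduced availability. Sequestration will be distinguished from depletion only by measuring total PIP2. The report will note that the design derives from neomycin alone, that shielding by the reporter is inferred, and that stronger or more permeant binders might displace it unaided.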